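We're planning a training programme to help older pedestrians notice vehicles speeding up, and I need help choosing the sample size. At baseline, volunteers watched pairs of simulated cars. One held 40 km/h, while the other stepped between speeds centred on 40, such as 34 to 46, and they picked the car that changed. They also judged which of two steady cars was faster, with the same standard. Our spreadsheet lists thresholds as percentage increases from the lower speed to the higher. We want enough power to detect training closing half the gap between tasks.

Recalculate the gap before sizing anything, because your scoring could account for all of it. Volunteers can succeed by comparing final speeds, 46 against 40 in your example. That is 15%, yet your spreadsheet records about 35%.

1. Refit the change task against d = final speed − 40 and the steady task against Δ = test speed − 40. Take both thresholds at the same accuracy, in road speed, and compare d/40 with Δ/40. Keep the full step as a labelled secondary measure.
2. Estimate d/Δ within volunteers, with a confidence interval. Equal sensitivity predicts 1 for comparing final speeds, or 0.71 for comparing each car's change.
3. If the ratio is reliably above 1, base your target on halving that excess, and calculate sample size from the variability of the rescored data. If the interval is wide, gather more baseline data. If it sits tightly at or below 1, you have no demonstrated deficit to close.
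4. If training must target seeing the acceleration itself, vary base speeds enough between cars to make start and end comparisons useless, and collect a fresh baseline.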